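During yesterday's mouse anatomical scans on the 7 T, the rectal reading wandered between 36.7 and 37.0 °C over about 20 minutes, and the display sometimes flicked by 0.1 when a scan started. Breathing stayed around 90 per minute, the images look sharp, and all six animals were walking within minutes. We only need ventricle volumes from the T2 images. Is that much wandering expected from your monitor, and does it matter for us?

That much wandering is normal, and it won't affect your ventricle volumes. A 0.3 °C drift over 20 minutes is good control for an anesthetized mouse, and the 0.1 flick at scan onset is most likely slight RF or gradient pickup, or just the last digit rounding over. Steady breathing, sharp images and quick recovery all agree, so go ahead and segment all six.

For future sessions:

- Keep the same setup, aiming for about 36.5 to 37.5 °C.
- Check the probe and heating if the reading jumps by a degree or keeps drifting out of that range.
- Keep slice thickness, segmentation rules and time under anesthesia consistent across animals, since these matter more for small ventricles.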